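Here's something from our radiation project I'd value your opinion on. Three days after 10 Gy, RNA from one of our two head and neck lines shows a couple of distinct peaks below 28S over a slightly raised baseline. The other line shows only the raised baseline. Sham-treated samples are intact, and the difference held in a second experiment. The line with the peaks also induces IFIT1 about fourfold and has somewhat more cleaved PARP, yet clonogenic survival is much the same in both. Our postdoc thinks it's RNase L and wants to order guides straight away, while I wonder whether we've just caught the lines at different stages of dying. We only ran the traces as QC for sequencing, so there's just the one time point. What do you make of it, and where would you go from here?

I'd hold the guides and first test the cultures you used for mycoplasma by PCR. Clean cells dying after chemotherapy typically give diffuse fragments like your raised baseline, and infection can turn these into a few sharp peaks while controls stay intact. Whether that holds for radiation is uncertain, but infection could also alter interferon signalling and apoptosis, and a repeat from the same stock would share it. Peaks near 1,500 and 2,900 nucleotides suggest bacterial rRNA, though other sizes don't exclude infection, and any sequencing reads you have can be screened too. If positive, repeat with clean stock, where a switch to diffuse fragments would implicate infection.

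If both are clean, I lean towards your explanation. Apoptosis can produce discrete 28S fragments, which fits the extra cleaved PARP, and clonogenic survival says little about when or how cells die. RNase L is plausible, but fourfold IFIT1 induction is common after irradiation and doesn't show that the enzyme is active.

To separate these, collect both lines at 24, 48, 72, 96 and 120 hours, including floaters, for traces and cleaved PARP. Add an arm with 20 µM Q-VD-OPh, and separately transfect each line with about 1 µg/ml poly(I:C) for four to six hours to reveal its RNase L pattern.

If caspase inhibition removes the peaks, apoptosis is favoured, and their later appearance in the second line would support timing. If they persist and match the poly(I:C) fragments, order two or three RNASEL guides, since knockout is the decisive test.

For the sequencing, use ribodepletion throughout so that unequal degradation is less likely to masquerade as differential expression.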